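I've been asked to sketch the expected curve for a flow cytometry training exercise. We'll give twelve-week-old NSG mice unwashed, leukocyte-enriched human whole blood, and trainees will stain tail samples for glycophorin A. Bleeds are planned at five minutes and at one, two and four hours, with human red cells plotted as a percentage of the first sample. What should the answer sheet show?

The graph will start later than the biology does. Whenever a disturbance is quick and then wears off, late observation gives too much weight to the recovery. I remember that rapamycin can slow seedling roots for just a day or two, possibly because it precipitates, so a final length makes the plants seem less sensitive than they are.

My blind interval runs from injection to first bleed. I'm tempted to draw a dip and partial recovery, but if the dip falls within that interval, trainees will see only the upswing and blame their staining.

For this product, that is the known timing. Human cells are apparently partly sequestered by five minutes, so our 100% sits in the trough. I'll draw no initial dip, just a rise above 100% over 2–4 hours, labelled as probable return of cells. The height varies too much to specify. I'll also include about 20 µl of washed fluorescent mouse red cells in the dose. If they hold steady while human cells climb, trainees will have evidence against sampling error.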